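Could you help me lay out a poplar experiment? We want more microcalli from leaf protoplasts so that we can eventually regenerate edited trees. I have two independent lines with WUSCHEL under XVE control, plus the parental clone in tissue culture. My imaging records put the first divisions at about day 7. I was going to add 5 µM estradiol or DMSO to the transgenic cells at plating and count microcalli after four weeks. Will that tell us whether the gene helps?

The most valuable change is to put the parental clone through every treatment. XVE can be partly active without estradiol, and a little WUSCHEL may be sufficient. If so, your DMSO wells would already be improved, and strong induction could look neutral or damaging even though the gene helps.

Prepare all three genotypes together and plate them at one density in your normal medium. Keep an untreated well of each. Give other wells 0, 0.1, 1 or 5 µM estradiol in a final 0.1% DMSO, either at plating or on day 6. Expression just ahead of division may be more effective.

Repeat with three separate preparations and score microcalli per cell plated. Test each line against the parent within each treatment, including both estradiol-free conditions, blocking by preparation and adjusting for multiple comparisons.

Measure WUSCHEL transcript too. If both uninduced lines exceed the parent in transcript and yield, background expression is probably helping. These doses and the timing advice rest on limited Arabidopsis evidence with another gene, so let your poplar counts decide the final conditions.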